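Two weeks into tuberculosis infection, untreated mice bearing human antibody receptors can have fewer lung bacteria than ordinary mice. The reason is unknown, but an antibody tested then may seem unimpressive because the control count is already low.

In colonies of rd6 mice, an unnoticed second mutation, rd10, can turn slow retinal degeneration into rapid loss, overwhelming the effect being studied. These cases need not share a mechanism. In each, the stock has shifted the baseline before the experiment begins.

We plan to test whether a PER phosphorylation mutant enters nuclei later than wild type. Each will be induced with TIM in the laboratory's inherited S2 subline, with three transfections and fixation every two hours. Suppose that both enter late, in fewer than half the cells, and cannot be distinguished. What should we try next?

When even the control performs poorly, the common background comes under suspicion. Weak wild-type entry leaves little room for a reduction, like the low bacterial count, and a host defect could swamp the mutation, like rd10. We might wrongly dismiss the phosphorylation site.

As with rd10, there is a named candidate to test. Importin α1 appears insufficient in some S2 sublines, although it does not seem to limit period in flies. Repeat the wild-type assay with constitutive full-length importin α1 or empty vector, adding zero-, one- and three-hour samples. If entry becomes earlier or more complete, compare mutant and wild type again with a fixed supplement, keeping unsupplemented wells in case excess masks a small defect.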